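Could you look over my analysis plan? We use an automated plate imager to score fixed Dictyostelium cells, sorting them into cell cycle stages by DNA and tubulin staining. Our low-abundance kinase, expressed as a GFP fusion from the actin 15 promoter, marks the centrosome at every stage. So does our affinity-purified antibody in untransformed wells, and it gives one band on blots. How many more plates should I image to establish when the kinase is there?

Put your effort into filming a knock-in before imaging more plates. Excess fusion can occupy centrosomes at stages when the native kinase would not, while the antibody might recognize a permanent centrosomal protein of similar size. Both errors look like continuous residence, so agreement validates neither, and counting more cells removes neither.

Insert mNeonGreen just before the endogenous stop codon, add no promoter, and confirm by genomic PCR. If it is dim, use tandem mNeonGreen and leave expression alone. Check growth, development and mitotic duration against the parent.

Coexpress red tubulin and collect gentle confocal stacks every 15 seconds, starting before mitosis. Score arrival and departure against interphase microtubule breakdown, spindle elongation and cytokinesis. Your plate imager then provides a useful check, provided it can detect the signal: the fraction of positive knock-in cells should roughly match the fraction of the cycle occupied.

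If the methods disagree, favor the healthy knock-in and call its dark stages "not detectable." Cross-reaction remains a conjecture until you stain null or depleted cells.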